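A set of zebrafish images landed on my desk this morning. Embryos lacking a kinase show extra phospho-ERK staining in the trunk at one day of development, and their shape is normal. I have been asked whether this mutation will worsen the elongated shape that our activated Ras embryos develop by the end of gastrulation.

Day-old trunk staining cannot answer a gastrulation question. Worm rskn-1 mutants gain phospho-ERK in the gonad loop, yet suppress activated Ras and enhance weak ERK mutants; Ras-driven small oocytes are linked to early pachytene instead. Even lip-1 phosphatase loss has a disputed direction in that germline.

I will therefore stain marked mutant and control gastrulae together, score by region, and measure shape under both activated Ras and partial MEK inhibition. Milder Ras defects with worse inhibitor defects would indicate reduced output. The reverse would indicate increased output.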